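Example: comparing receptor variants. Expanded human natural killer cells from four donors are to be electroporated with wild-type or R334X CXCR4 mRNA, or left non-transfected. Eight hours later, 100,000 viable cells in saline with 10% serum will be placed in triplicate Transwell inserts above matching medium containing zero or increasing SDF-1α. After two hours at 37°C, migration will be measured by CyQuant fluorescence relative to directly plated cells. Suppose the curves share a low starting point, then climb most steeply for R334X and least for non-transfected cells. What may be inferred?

A Transwell assay counts cells that cross a porous membrane, and CyQuant converts their nucleic acid into a signal proportional to cell number. The zero-chemokine wells measure random movement and passive passage, while the rise above them measures the response to SDF-1α, the ligand for CXCR4.

Could electroporation simply have made the cells more motile or more likely to fall through? If so, transfected cells would also cross more often without chemokine, yet all three groups start at the same low level. The curves separate only as ligand is added, and the two variants underwent the same electroporation, so nonspecific passage does not explain the ranking.

We may infer that introducing CXCR4 mRNA increases NK cell migration toward SDF-1α, and that R334X does so more effectively than wild type. The shallow response of non-transfected cells fits their endogenous CXCR4. The advantage of R334X is consistent with its truncated cytoplasmic tail, which lacks phosphorylation sites that normally promote desensitisation and internalisation, allowing signalling to persist.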